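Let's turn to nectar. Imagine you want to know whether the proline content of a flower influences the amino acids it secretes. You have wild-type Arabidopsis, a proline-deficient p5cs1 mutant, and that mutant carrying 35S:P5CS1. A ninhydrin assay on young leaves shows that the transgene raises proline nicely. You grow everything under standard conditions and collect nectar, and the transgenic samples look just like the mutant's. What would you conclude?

If you said that restoring floral proline makes no difference, you assumed it had been restored. You only measured leaves. This kind of transgene can go quiet around flowering, leaving the flowers as short of proline as the mutant's.

You could discard the quiet lines, but you might end up with an empty bench. Instead, dissolve 5.84 grams of sodium chloride per liter, which is 100 millimolar, and water with it twice a week from the time flowering starts until your last collection. That can bring floral proline back to about the normal unstressed level.

Salt might change nectar by itself, of course, so grow all three genotypes with and without it, and judge salted transgenics against salted mutants. Assay at least three inflorescence samples from each group. You want the transgenics clearly ahead of those mutants and near unstressed wild type. Only then should you interpret the nectar, using flowers that developed during treatment.

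Don't skip that assay. The recipe comes from one group, its mechanism is unsettled, and you cannot assume it revives other transgenes.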